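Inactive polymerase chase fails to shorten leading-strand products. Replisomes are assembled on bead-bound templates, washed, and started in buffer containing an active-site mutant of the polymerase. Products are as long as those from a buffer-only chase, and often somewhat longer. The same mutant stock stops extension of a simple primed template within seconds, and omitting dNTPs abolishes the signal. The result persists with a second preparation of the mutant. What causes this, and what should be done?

Most likely the leading-strand polymerase is held so firmly by the helicase that the mutant cannot displace it. On a simple primed template it lacks that tether and soon falls off. Replacement after spontaneous dissociation cannot shorten your products, because those runs would also have ended in buffer. Your controls show that the trap works and the signal is synthesis, so resistance to the chase is probably a real result.

To confirm this, mix mutant and wild type before assembly, which should strongly reduce synthesis. Then chase preassembled replisomes with buffer, mutant or wild type, at matched polymerase concentrations up to tenfold higher, sampling before products reach the template end or the gel's resolution limit. Inhibition only during assembly indicates resistance to displacement, while shortening relative to buffer at high doses suggests slow exchange.

The extra length may come from the mutant binding and stabilising the helicase, though this is not established for every replisome. Equal lengthening with mutant and wild type would support it, as would longer unwinding when mutant is added to helicase alone. Glycerol or salt from the stock may also stimulate the fork, so use exactly matched storage buffer in the control. Finally, a trace of active polymerase could rescue stalled forks yet be masked in the primer assay. Test this by assembling without wild-type polymerase and chasing with mutant, and repurify on fresh resin if products appear.

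If you are measuring processivity, use the lowest mutant concentration that fully blocks the primed template, and report the buffer-only value too, since the trap may inflate lengths. If you need to demonstrate exchange, try stalling forks briefly with mutant present, or follow labelled polymerase on the beads during an unlabelled chase.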